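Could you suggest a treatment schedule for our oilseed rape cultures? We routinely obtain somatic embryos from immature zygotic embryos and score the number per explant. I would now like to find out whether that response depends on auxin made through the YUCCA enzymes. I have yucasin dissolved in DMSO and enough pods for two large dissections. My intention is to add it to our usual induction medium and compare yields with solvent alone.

Before committing those pods, run a small survival pilot comparing immediate yucasin exposure with exposure after one day on inhibitor-free medium. Arabidopsis immature embryos can all die when they meet this compound straight after dissection, whereas a day's delay lets them survive. That observation comes from a single laboratory, and it may not hold for rape.

Divide one batch among four groups: immediate yucasin, immediate solvent, delayed yucasin and delayed solvent. Match the DMSO, and move all groups to fresh plates on day 1 so that handling is equal. Try several doses, treating the Arabidopsis range of 50–150 µM only as a starting point. Follow which explants grow and which bleach and arrest.

For the main experiment, choose a timing and dose that keep the tissue alive, and continue scoring survival alongside embryo number. If delayed explants also die, lower the dose and test again.

A simple yield comparison falls short because a killed explant and a living explant unable to form embryos both score zero, however well the solvent group performs.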